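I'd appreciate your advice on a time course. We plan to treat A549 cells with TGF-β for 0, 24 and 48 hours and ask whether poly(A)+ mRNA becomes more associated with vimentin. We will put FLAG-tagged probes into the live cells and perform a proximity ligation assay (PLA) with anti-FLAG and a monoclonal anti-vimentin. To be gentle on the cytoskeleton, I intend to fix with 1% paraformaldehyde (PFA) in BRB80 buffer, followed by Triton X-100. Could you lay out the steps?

I would change the fixation before anything else. With these cells and this RNA–filament pair, 1% PFA and Triton produce less PLA signal than methanol and acetone, and BRB80 does not remove the deficit. You get fewer puncta for a given probe volume, and less of the probe overlaps PLA signal. Vimentin immunofluorescence and probe volume themselves are similar, so inspecting them will not expose the loss. Your monoclonal will likely show the same advantage with solvents.

Stagger the TGF-β additions so that all three time points finish together. Set aside coverslips for two controls, one receiving untagged probes and one receiving 6 mM acrylamide for 4 hours to take the vimentin network apart.

On the day, deliver the probes and put the cells back in growth medium for 15 minutes. Have both solvents waiting at −20 °C. Immerse the coverslips in methanol for 10 minutes, move them to acetone for 2 minutes, and rinse in PBS. The acetone takes the place of your Triton step.

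Block, and incubate with anti-FLAG and anti-vimentin. A dilution of 1:1000 for each is one option. Follow your kit's directions for the PLA probes, ligation and amplification. Then acquire stacks spanning whole cells, using the same settings throughout, and calculate the number of puncta divided by probe volume for each cell. Look at the controls first, as both should be close to zero. Use this PLA readout for any later decision about fixatives too.

When you write it up, describe changes between time points instead of absolute numbers of contacts. PFA might interfere with contacts or their detection, or the solvents might ease reagent entry or precipitate RNA onto vimentin. Drop the PFA in BRB80, put the entire series through methanol and acetone, and normalize the 24- and 48-hour values to time zero.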